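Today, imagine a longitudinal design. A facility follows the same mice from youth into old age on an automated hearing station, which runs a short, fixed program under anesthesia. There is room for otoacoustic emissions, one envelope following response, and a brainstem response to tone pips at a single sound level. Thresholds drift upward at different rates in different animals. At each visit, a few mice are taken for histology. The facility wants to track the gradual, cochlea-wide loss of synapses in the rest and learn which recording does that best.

A hasty report would declare the envelope response the better measure, when its lead could come entirely from how the station was programmed. Someone sets the pips to 80 dB SPL to get past failing outer hair cells, and thereby handicaps the brainstem response.

Program 60 dB SPL instead. With broad loss, wave 1 amplitude at that level predicts counts about as well as the best envelope response, even across uneven thresholds. Why? We aren't sure. Loud tones recruit distant parts of the cochlea, and missing fibers may matter more for softer sounds. If the oldest ears give faint peaks, your first remedy is more averaging.

Then use the sampled cochleae to fit count = b0 + b1 × amplitude at the corresponding frequency. Give the envelope model an emission threshold term too. Score both by repeated ten-fold cross-validation, holding out whole animals, against a constant and against emissions alone.

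This advice rests on a single strain. Before locking the program, pilot 60, 70, and 80 in some old and young mice and compare their prediction errors.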